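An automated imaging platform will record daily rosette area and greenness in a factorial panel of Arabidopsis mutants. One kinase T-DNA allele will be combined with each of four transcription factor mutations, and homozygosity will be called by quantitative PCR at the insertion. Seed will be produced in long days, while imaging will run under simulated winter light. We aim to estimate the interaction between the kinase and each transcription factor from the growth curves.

Rationale. Each combination will be represented by its own lineage, so any inherited difference between lineages can enter the model as a gene interaction. More images will not separate the two. In particular, lines with the same T-DNA can differ by a large adjacent duplication that an assay of the insertion does not survey. With *mdh1.1*, such a duplication spans roughly 140 kb, escapes notice in normal long days, and accompanies reduced size and pale leaves in short days at low light. Whether this extends beyond that one allele remains open, so we will verify our panel directly.

Step 1: Parental screen. We will image the kinase stock alongside wild type under the winter programme. Individual curves will be inspected, since averages can conceal separate classes. Appearance is an unvalidated guide to carrier status, so the remaining steps will proceed regardless.

Step 2: Structure of each line. Every line entering the comparison will receive long-read sequencing. We will assemble the insertion locus and plot depth across several hundred kilobases on each side, divided by the genome-wide median. A homozygous duplication should lift this ratio from about one to about two, and assembled junctions will show its orientation. This is the principal entry requirement, and no line will qualify through a relative's sequence. Finding a duplication will not itself establish an effect on growth.

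Step 3: Independent allele. Combinations supporting our main conclusions will be reconstructed with a separately derived kinase allele and imaged beside the originals. Failure to reproduce an effect will indicate dependence on the stock, without locating the responsible change.

Step 4: Analysis. Growth models will include both loci, their interaction, time and tray, allowing for repeated measurements of each plant. Interactions will be assigned to the targeted genes only for lines with matching flanks, no further rearrangement and a reproduced phenotype. All other lines will be reselected or reconstructed before interpretation.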